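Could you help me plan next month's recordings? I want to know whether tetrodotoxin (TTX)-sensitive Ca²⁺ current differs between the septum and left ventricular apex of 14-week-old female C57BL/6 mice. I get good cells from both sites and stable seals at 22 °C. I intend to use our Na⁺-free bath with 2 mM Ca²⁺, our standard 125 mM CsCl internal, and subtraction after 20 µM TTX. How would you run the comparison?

Swap the CsCl for impermeant N-methyl-D-glucamine (NMDG⁺). Use 150 mM NMDG, 4 mM Mg-ATP and 5 mM EGTA, titrated to pH 7.3 with HCl, and keep out all Cs⁺, K⁺ and Na⁺.

With your standard internal, Cs⁺ would flow out through Na⁺ channels. Since TTX blocks that flow too, it would remain in your subtracted trace, where it could completely hide the apex's smaller Ca²⁺ current.

Use the new solution at both sites, subtract as you intended, and compare full current–voltage curves in pA/pF, checking each cell for leftover outward current before you average.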